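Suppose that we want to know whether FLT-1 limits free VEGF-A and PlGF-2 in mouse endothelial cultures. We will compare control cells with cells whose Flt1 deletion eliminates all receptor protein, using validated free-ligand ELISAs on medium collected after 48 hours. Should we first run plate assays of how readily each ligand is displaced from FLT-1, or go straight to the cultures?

Two ligands are being judged by their response to a single intervention against their receptor. That can mislead when the receptor remains present and gives up one ligand more readily than the other. The neutralizing antibody AF471, for instance, frees mouse VEGF-A from immobilized FLT-1 but leaves PlGF-2 apparently in place, despite their overlapping sites. A flat level after antibody treatment is therefore inconclusive without a displacement test.

Unequal release, however, requires a receptor for something to stay attached to, and the deleted cells make none. Neither ligand can remain hidden on FLT-1, so the plate assays would add nothing.

Go straight to the cultures. Collect both genotypes at matched cell density, and take a rise in either free ligand as evidence that FLT-1 normally keeps its level down.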